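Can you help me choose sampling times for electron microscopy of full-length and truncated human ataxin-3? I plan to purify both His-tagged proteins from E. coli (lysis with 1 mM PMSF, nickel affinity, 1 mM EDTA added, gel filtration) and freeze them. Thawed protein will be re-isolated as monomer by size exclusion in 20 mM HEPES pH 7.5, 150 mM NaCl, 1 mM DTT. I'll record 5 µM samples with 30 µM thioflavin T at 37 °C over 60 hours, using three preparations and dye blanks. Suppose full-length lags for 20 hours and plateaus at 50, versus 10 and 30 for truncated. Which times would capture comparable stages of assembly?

Comparable stages come from matching progress along each curve, since growth takes 30 hours for full-length and 20 for truncated protein. Could trace proteases mean you are following fragments? Substantial activity would have to survive PMSF, EDTA and three columns, which is unlikely, and re-isolating monomer removes most existing fragments. The curves are a reasonable guide.

Sample both at time zero, then pair full-length with truncated at 10 and 5 hours for mid-lag, 20 and 10 hours for growth onset, roughly 35 and 20 hours for half-maximal signal, and 50 and 30 hours for the plateau. Finish with 60 and 40 hours to compare fibrils ten hours after each plateau.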